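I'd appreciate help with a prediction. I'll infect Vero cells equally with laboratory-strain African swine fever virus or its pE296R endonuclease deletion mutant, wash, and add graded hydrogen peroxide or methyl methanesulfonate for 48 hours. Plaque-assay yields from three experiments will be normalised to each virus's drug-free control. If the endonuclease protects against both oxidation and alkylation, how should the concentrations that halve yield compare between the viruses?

Let's draw two curves of yield against concentration, each starting at 100%. Normalising each virus to its own untreated control removes any baseline growth difference, so we are comparing sensitivity. Peroxide produces oxidised bases and strand breaks, while methyl methanesulfonate produces alkylated bases that give rise to abasic sites. If pE296R helps repair both kinds of damage, the mutant should lose more infectious yield at a given dose.

We should ask whether the chemicals might simply be killing the Vero cells. At high doses they will, and both yields will collapse. But both viruses have the same host and the same exposure, so we expect that loss to act as a broadly shared factor, with the mutant's repair defect added on top. To erase the difference, host toxicity would have to halve yield before unrepaired viral damage became appreciable. Given the protection we are assuming, some compression of the gap is more likely than its disappearance, and a graded series should reveal the useful range. Viability readings in parallel wells would show where toxicity takes over.

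We also shouldn't picture 48 hours of constant peroxide. Cells and medium consume it quickly, especially if pyruvate is present, so it acts more like an early pulse. That could raise the nominal dose needed and narrow the separation, but incoming genomes are still exposed, and their lesions must be dealt with before or during replication. With matched medium and cell density, both viruses receive the same pulse.

We therefore expect the deletion mutant's yield to halve at a lower concentration than the parental virus's for both hydrogen peroxide and methyl methanesulfonate. Its curves should lie to the left, giving a parental-to-mutant ratio above one for each agent. The information given doesn't fix the size of either shift, and the two needn't be equal.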